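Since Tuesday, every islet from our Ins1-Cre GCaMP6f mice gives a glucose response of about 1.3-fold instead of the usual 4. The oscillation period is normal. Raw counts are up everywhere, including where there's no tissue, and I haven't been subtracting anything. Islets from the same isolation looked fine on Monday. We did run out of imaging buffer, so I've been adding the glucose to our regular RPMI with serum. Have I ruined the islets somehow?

Your islets are very probably fine, and the RPMI is the likely culprit. Its riboflavin, along with serum and any phenol red, adds background fluorescence, which explains the higher counts where there's no tissue. Without subtraction, that background inflates your baseline and squeezes the fold change. A cell going from 100 to 400 counts reads as 1.3-fold once you add 900 to both.

Regular RPMI also contains 11 mM glucose, enough to stimulate mouse islets before you add any. That raises resting calcium and shrinks the real response, so check whether they were already oscillating at baseline.

Make fresh KRBH containing, in mM, 135 NaCl, 3.6 KCl, 1.5 CaCl2, 0.5 MgCl2, 0.5 NaH2PO4, 2 NaHCO3 and 10 HEPES, plus 0.1% BSA, at pH 7.4. Rest the islets in 3 mM glucose for 45 to 60 minutes at 37 °C, then apply your usual glucose step, finishing with 30 mM KCl as a positive control.

To confirm, image cell-free dishes of RPMI and buffer at identical settings. If both are bright, look for stray room light or changed camera settings.

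Subtract a tissue-free region from every frame before dividing by baseline, including in your older data. That should recover some of this week's amplitude, but it can't undo the high starting glucose, so repeat any recordings you need for comparison.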